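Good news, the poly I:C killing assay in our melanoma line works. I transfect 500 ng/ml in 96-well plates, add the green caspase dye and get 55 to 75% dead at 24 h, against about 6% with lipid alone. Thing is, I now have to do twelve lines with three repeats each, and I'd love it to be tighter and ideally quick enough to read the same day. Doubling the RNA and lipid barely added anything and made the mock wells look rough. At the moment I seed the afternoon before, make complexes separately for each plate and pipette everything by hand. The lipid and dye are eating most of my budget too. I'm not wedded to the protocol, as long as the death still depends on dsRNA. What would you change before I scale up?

I'd try electroporating the poly I:C. Your plateau suggests uneven delivery may be limiting, and a pulse loads cells simultaneously, without lipid or overnight seeding.

Pilot 0.1, 1 and 10 µg/ml in two lines, plate straight into dye and read hourly for eight hours, then at 24 to check what an early read misses. Include pulse-only, unpulsed RNA and RNase III-digested RNA controls. Check delivery in each line with fluorescent dextran so poor uptake doesn't pass for resistance.

Use a multichannel and 384-well plates to cut dye use about fourfold, or switch to cheap propidium iodide with Hoechst, though it turns positive later.

If you lack an electroporator or the pulse is too harsh, reverse transfect at your current dose, with one master mix per repeat.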